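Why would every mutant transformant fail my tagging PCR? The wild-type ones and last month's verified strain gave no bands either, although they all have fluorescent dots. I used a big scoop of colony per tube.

You most likely used too many cells. A big scoop carries enough debris and other inhibitors to stop a PCR, especially if agar comes with it. Since last month's verified strain failed too, the blank lanes say nothing against your transformants, and the fluorescent dots are encouraging.

Repeat with a barely visible speck from a fresh colony. Assuming this is yeast, suspend it in 20 µL of 20 mM NaOH, heat at 95 °C for 10 minutes, spin, and use 1 µL of supernatant in a 25 µL reaction. The suspension should be only faintly cloudy. Run about 35 cycles, and use primers spanning one integration junction with a product under 1 kb, because long products amplify poorly from crude lysates.

Before rescreening everything, test the verified strain using undiluted lysate, a tenfold dilution and, if you have it, purified genomic DNA. Run your tagging primers alongside a pair that reliably amplifies another locus, and include a water control. If either lysate works, carry on with that amount. If only purified DNA works, the lysate is still the problem. If only the control primers work, check that your tagging pair matches the strain, make fresh dilutions and try an annealing gradient. If nothing works but the ladder is visible, replace the polymerase mix and check the cycler program.

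If quick lysates remain unreliable, heat cells in 100 µL of 200 mM lithium acetate with 1% SDS at 70 °C for 5 minutes. Add 300 µL of ethanol, spin, wash with 70% ethanol and dry briefly. Resuspend in 100 µL of water, spin again and use 1 µL of supernatant.

Keep your candidates patched meanwhile, and do finish the PCR, since dots alone don't prove integration at the right locus.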